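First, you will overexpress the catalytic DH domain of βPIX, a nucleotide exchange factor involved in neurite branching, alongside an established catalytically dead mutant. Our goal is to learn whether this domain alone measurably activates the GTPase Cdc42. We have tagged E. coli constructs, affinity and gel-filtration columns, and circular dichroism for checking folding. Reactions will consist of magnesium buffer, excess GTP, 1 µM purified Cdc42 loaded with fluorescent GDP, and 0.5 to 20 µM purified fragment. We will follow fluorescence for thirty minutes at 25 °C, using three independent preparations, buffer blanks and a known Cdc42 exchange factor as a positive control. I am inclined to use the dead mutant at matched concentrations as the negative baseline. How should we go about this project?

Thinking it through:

Cdc42 releases GDP slowly on its own in magnesium, so we are looking for a fluorescence decay that speeds up as we add active fragment. Excess GTP keeps the released label from rebinding. An isolated DH domain may be weak, which makes the baseline at 20 µM especially important.

At that concentration, the protein stock could contribute enough buffer to alter free magnesium, or enough protein to alter the optical signal. However, gel filtration lets both fragments finish in the same buffer, and matched mutant concentrations reproduce the protein load. A constant fluorescence offset would not change the fitted rate anyway.

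The mutant might also differ by folding poorly or carrying different bacterial contaminants. Circular dichroism will show gross misfolding, and gel filtration removes aggregates. To imitate exchange, a contaminant would have to survive both columns and repeatedly favor the wild-type fragment over a nearly identical protein across three preparations, which is unlikely.

The mutant could conceivably retain slight activity, hiding a weak effect, or bind Cdc42 and slow its intrinsic release, exaggerating one. Either would appear as a concentration-dependent departure from the buffer blanks, which we already have. Those blanks also capture photobleaching and any deterioration of Cdc42 over thirty minutes. If the wild-type curves match the baseline, the known exchange factor will tell us whether Cdc42 was responsive, and the fortyfold titration, reaching twenty fragments per GTPase, will make that a meaningful answer about measurable activity under these conditions.

I am fairly confident that the design is sound, and we should go ahead as planned, with the matched dead mutant as the negative baseline. We will purify both fragments, check their folding, run the concentration series beside the blanks and positive control, and compare rates across the three preparations. A reproducible, concentration-dependent increase over the mutant will show that the DH domain alone activates Cdc42.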